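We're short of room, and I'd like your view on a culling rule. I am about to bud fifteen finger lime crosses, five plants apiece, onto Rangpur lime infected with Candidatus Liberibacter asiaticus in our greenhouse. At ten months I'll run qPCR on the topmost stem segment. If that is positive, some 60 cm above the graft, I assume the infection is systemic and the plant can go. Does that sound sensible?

That rule risks discarding your best material. Oceanian scions on this rootstock can be stem-positive at the very top, yet have negative leaves, regrow negative and give budwood that doesn't transmit.

Add sweet orange controls, check that the rootstocks are infected, and test midribs separately through month 24. Graft apical budwood onto healthy sweet orange, testing recipient leaves at 12 and 24 months. Last, cut each scion to 5 cm above the union and test the flush after 30 days. Classify on those three results.

At ten months, keep the stem-only positives and make room by removing only candidates with reproducibly positive leaves.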